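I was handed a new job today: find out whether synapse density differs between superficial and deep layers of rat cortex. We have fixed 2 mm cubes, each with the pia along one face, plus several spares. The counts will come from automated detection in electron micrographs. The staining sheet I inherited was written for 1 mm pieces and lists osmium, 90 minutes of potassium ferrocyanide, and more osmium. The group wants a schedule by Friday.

First I must settle the ferrocyanide time by comparing edge and core under the electron microscope. That bath can strip osmium from the outside inward, so too long could hide synapses in layer 1. Too short could leave the buried layers with poor contrast. Either way, my detector might turn a staining gradient into a biological difference.

I can't just multiply by four, since the square law is for osmium penetration. Nor will I treat 12 hours as a ceiling. Labs disagree about damage past that point, and 17–22 hours at room temperature with osmium afterwards can work well at this size. Leaving the cubes for days could break them apart, though.

I'll look for a protocol validated on such cubes and use every step. Failing that, I'll confirm that osmium has reached the middle of my spares, then try buffered 2.5% ferrocyanide for 1.5, 6, 12, 18 and 24 hours, holding everything else constant. I want the shortest time with crisp central membranes, an intact surface and no pallor at the rim or around vessels. Counting waits until then.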